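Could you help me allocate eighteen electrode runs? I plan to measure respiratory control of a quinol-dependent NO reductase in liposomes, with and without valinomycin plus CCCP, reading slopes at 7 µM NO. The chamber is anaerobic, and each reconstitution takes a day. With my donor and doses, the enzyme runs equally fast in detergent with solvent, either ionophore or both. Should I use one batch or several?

Oxygen consuming your NO would be the first worry, but the anaerobic chamber deals with that.

More subtly, you are measuring a process by adding agents that abolish it, which misleads if they also alter another contributor to the signal. In neurons, gadolinium probably understates an inward leak because it blocks an outward current too. Valinomycin can likewise inhibit an NO reductase directly and hide the gain from uncoupling, forcing a switch to protonophore alone. That requires an effect on the enzyme itself, however, and your rates in detergent, where there is no gradient, show none. Reading at 7 µM also avoids inhibition by high NO.

Keep both ionophores, then, and spend the runs on batch variation. Make three independent reconstitutions, with three coupled and three uncoupled traces each. Calculate one ratio per batch, and report their mean and spread without correction.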